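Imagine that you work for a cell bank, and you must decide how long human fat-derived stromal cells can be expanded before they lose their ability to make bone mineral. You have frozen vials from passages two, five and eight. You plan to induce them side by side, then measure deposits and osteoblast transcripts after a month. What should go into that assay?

First, take control of the phosphate dose by adding it as sodium phosphate. Make 0.3 M solutions of the dibasic and monobasic salts, mix them about four to one for pH 7.4, filter, and dilute one in a hundred. You have now added 3 mM.

Why abandon the familiar β-glycerophosphate? Because your cells have to cleave it. If alkaline phosphatase changes with passage, their phosphate supply changes too, and it plunges whenever you feed them. Phosphate moves the very transcripts you are measuring. Using less precursor only shrinks those swings.

Next, ask what you deposited. Rinse in Tris-buffered saline, extract for two days in 1 M hydrochloric acid at 37 °C, and run color assays for calcium and phosphate. Divide calcium by phosphate, in moles. Bone gives about 1.63. If you get nearer 1, suspect precipitation, however handsome the stain.

Expect steadier exposure from this switch, but not necessarily better mineral. The dose comes from marrow cells, and not every laboratory finds the same thing, so titrate it and test your own spent medium.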